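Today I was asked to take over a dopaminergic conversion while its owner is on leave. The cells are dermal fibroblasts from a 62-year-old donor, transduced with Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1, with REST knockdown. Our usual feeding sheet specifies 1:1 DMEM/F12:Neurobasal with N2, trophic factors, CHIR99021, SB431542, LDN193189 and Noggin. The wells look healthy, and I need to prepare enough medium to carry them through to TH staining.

Is there any reason to alter the sheet? CHIR99021 and its companion additives become a liability when the cells being converted are human glial progenitors, which give far more TH neurons in B27/Neurobasal without them. These cells came from adult skin, however. Fibroblasts depend on the cocktail for good neuronal yield, and dropping CHIR99021 would reduce their TH efficiency. The listed N2 base, with no valproate, already suits them. I will make the medium as written and count TH alongside TAU as usual, making no claim about dopamine release from staining alone.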